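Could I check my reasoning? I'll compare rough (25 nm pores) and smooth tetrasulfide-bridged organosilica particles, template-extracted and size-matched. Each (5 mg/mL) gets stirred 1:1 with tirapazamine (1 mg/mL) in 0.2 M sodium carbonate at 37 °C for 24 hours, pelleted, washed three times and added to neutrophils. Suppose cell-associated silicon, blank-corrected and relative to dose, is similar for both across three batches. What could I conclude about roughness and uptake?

I first need to know whether the particles are still rough and smooth when the neutrophils meet them. Warm stirring and pelleting could cause some clumping, usually manageable by redispersion, but the loading solution worries me more. After mixing, it contains 0.1 to 0.2 M sodium carbonate at roughly pH 11 to 11.5, conditions used to etch silica.

Could dissolution saturate before doing much damage? Particles at 2.5 mg/mL supply roughly 30 to 40 mM silicon. Silica dissolves to only about 2 mM near neutrality, but to tens of millimolar around pH 11. Dissolution will lower the pH, yet carbonate exceeds silicon severalfold, so the solution can dissolve a substantial fraction of the material.

Could it be too slow? The organic bridges offer some protection, but the siloxane bonds still hydrolyse, and tetrasulfides are themselves vulnerable to alkali. Walls around 25 nm pores are probably only a few to ten nanometres thick and are attacked from both sides. Even 0.1 nm per hour would remove about 5 nm of wall in a day. I would expect the rough features to erode, while the smooth particles may pit or hollow. Normalising silicon to dose cannot restore that lost contrast, and all three batches would share the problem.

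I could therefore conclude only that the two carbonate-treated preparations give similar cell-associated silicon, including surface-bound material. I could not conclude that roughness has no effect on uptake. I would check electron microscopy, hydrodynamic size and supernatant silicon after loading, then repeat the comparison with untreated particles or ones loaded near neutral pH and confirmed intact.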